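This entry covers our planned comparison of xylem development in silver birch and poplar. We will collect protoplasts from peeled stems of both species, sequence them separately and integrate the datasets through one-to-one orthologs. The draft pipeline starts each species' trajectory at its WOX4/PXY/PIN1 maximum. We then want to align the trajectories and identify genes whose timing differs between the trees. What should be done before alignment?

1. **Treat both roots as provisional.** In poplar, these markers may select ray parenchyma, and a reversed lineage could masquerade as a species difference. Experience varies from lab to lab and birch remains an open question, so examine both.
2. **Score photosynthesis, meristem-initiation and ANT expression within each species.** This is the key step. Do it before integration, because transferring labels can carry a mistake between trees.
3. **Judge each root against the other clusters.** Reject it as putative ray if only photosynthesis stands out. Keep it as a candidate if meristem genes are high and photosynthesis low. Do not require ANT, since peeling can leave few initials.
4. **Match to each species' microdissected rays, vessels and fibers when possible.** These tie names to anatomy. Accept identities where Pearson correlations of cell UMI counts with reference mean TPM agree with counts of shared upregulated genes.
5. **Subcluster unclear roots.** They may be mixtures, so withhold arrows until you have references that include cambium.
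6. **Seek ray and fusiform origins separately.** These are distinct lineages, so align ray with ray and axial with axial.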